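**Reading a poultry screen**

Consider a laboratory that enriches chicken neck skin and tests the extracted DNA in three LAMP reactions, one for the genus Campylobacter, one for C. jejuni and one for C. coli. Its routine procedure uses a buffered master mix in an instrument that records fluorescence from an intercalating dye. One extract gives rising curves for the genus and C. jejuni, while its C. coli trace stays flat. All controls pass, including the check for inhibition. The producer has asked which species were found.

The natural first move is to take the curves at face value, and here that is correct. Check that the positive traces rise within the procedure's time limit, then report C. jejuni as detected and C. coli as not detected in the portion tested.

A negative target beside a positive marker deserves more suspicion when LAMP is read with a pH indicator. In that format, the mix has very little buffer, and the colour changes only once DNA synthesis has released enough acid. One sluggish primer set can fall short in food extracts despite making product, and despite performing well on purified DNA. Laboratories using such dyes must therefore test each target in spiked food and confirm negatives for any that are weak or unchecked.

The poultry laboratory, however, measures fluorescence from a dye bound to DNA. Product registers as it accumulates, whether or not the pH moves. The flat trace therefore carries its ordinary meaning, that no detectable amplification occurred. Running a gel would add work and a risk of carryover contamination, so the tubes stay closed and the report goes out.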